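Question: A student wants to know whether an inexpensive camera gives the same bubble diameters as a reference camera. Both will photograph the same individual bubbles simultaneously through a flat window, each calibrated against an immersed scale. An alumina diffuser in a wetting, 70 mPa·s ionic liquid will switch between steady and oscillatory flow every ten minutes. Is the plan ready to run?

Model answer: Refraction might distort the diameters, but the flat window and immersed scale deal with it. The schedule also invites scrutiny, because two conditions take turns on one device, and whatever one leaves behind can colour the other. In viscous, wetting liquids, oscillation leaves a diffuser making steady bubbles about 25–45% smaller for half an hour or longer, probably by drawing liquid into its pores. Anyone measuring the oscillator's benefit must therefore finish the steady baselines first.

That error, however, requires steady bubbles to serve as the control for oscillatory ones. Here the comparison is between two images of one bubble. Carryover may well make that bubble smaller, but it is equally smaller for both cameras.

The plan is ready. Alternate as proposed, pair the measurements bubble by bubble, and plot their differences against diameter.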